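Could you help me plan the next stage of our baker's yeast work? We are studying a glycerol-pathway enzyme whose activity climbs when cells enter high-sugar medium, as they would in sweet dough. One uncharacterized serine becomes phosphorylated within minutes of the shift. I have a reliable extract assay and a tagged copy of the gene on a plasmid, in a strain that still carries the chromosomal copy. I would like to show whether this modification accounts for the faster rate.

Your first task is to find a replacement for that serine that leaves the enzyme healthy in ordinary medium. Make two, alanine and glutamine. Most people stop at alanine because it looks more like serine, but if it wrecks catalysis, the missing sugar response tells you nothing. In the mammalian lipase PLD1, alanine at Ser-505 reportedly does just that, while glutamine removes the site and leaves basal activity intact. One site cannot predict yours, so let the assay decide.

Measure unstressed extracts at matched tag levels, and compute (M − V)/(W − V) from the mutant, empty-vector and wild-type rates. Your chromosomal copy could otherwise make a dead mutant seem functional. If it swamps the signal, shut off its expression.

Commit to a mutant scoring about one, within replicate spread, before running the sugar shift. Should both fail, this pair cannot settle the matter.

After the shift, compare raw rates and fold increases. A normal starting rate that no longer climbs supports your proposal, provided the upstream kinase still responds and the mutant carries less phosphate.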